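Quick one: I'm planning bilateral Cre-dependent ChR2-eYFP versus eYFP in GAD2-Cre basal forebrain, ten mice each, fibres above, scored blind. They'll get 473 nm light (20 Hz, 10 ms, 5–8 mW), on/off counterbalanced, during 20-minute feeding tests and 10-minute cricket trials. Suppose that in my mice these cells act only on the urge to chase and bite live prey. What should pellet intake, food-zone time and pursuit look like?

Pellet intake, if measured by weighing, responds to any material leaving the pellet, whether swallowed or dropped. A mouse driven to bite indiscriminately could shred food and appear to eat more with no change in appetite. Because baseline intake over 20 minutes is small, even a tenth of a gram of crumbs could matter. That would require biting to extend to inanimate objects, however, and the supposed drive is specific to live prey. Little extra shredding is therefore expected, and weighing the spillage would confirm it.

Food-zone time responds only to position, so general arousal or extra running could shift it. Pursuit scores could likewise rise if a faster mouse simply met the cricket more often. Cells acting only on predation should produce little of this in an arena without prey, and oriented chases ending in bites are readily distinguished from chance encounters.

Visible light and tissue heating could also alter behaviour with no contribution from the cells. At a 20% duty cycle, 5–8 mW pulses average only 1–1.6 mW, so heating should be slight, and the eYFP mice receive the same exposure. If the cells had no role in hunting, the two groups would show the same on-minus-off difference, with counterbalancing spreading any improvement from practice across conditions.

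Under the stated supposition, pellet intake and food-zone time should be essentially unchanged by light in both groups. In cricket trials, ChR2 mice should start chasing sooner, spend more of the prey's available time in pursuit, bite more and probably capture sooner with the light on, while eYFP mice show little change. Pursuit is best expressed relative to the time the cricket is alive, since quick kills can shorten total chasing. The expected signature is a group-by-light interaction for hunting and none for either feeding measure.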